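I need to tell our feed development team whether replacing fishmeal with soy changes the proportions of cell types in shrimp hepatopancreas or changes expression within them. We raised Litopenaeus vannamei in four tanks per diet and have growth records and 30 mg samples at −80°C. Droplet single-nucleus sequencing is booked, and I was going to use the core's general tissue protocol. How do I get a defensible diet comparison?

Settle the extraction first, because destroyed nuclei can distort proportions and leak RNA into other profiles. Check the core's buffer for Tween-20 or another detergent, and have it left out. Frozen hepatopancreas gives up its nuclei on thawing, after which detergent can make them unusable.

1. Let each sample thaw in 1 mL of ice-cold 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA.
2. Limit disruption to a minute of mincing and a minute of pipetting, then filter at once at 40 µm and again at 20 µm.
3. Wash in those salts with 40 U/mL RNase inhibitor, spin at 500 g for five minutes at 4°C, and resuspend in 600 µL.
4. Rehearse on surplus tissue and confirm intact nuclei by staining, since the case against detergent is only qualitative.
5. Include both diets in every processing batch.

After sequencing, correct for ambient RNA and annotate the cell types. Compare proportions, and summed counts within each type, using tanks as replicates. Report the proportions as shares of recovered nuclei.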